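I would have read a flat light-scattering trace as proof that an additive had protected a protein from freezing. Yet a low dose can merely stop existing clumps from growing, leaving nearly all the protein insoluble.

I would also have trusted total bacterial load in mice given donor faeces by tube after antibiotics. But numbers rebound even without a transfer, while a donor-like community takes about a week. Both readouts are satisfied by something easier than the real goal.

Now for my own protocol.

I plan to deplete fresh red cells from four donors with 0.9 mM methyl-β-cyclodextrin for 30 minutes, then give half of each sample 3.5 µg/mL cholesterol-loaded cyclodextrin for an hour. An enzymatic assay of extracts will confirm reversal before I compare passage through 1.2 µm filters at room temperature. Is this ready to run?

My confirmation also tests the easy part, so it will tend to exaggerate success. Total cholesterol is my flat trace or bacterial load, and membrane organization my soluble protein or community. I could end up blaming nonspecific damage for a rescue that was never finished. Unlike the mouse workers, I have no assurance that waiting helps.

This add-back restores content, but rim cholesterol domains stay missing and filtration stays poor. So I'll add live confocal imaging of each donor's untreated, depleted and repleted cells, labelled with the cholesterol probe mCherry-D4 (0.55 µM, 25 minutes, 20 °C). I'll write "fully repleted" only if domain counts and the fraction at the rim also match untreated values.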